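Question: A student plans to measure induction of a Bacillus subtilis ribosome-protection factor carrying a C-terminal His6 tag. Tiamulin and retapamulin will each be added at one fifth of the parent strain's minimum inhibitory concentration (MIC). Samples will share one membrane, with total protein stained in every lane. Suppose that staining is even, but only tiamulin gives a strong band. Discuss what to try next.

Model answer: Faulty loading or transfer is the obvious worry, but even staining argues against it. More significant is that conditions chosen for a native protein are being applied to a labelled one. Labels can weaken binding in ways that only some circumstances expose. A dye, for instance, can let two proteins pair in both their orientations until a mild mutation is added, whereupon one vanishes.

Here the revealing circumstance would be the drug. The tag, perhaps by hampering ribosome contact, can lower retapamulin resistance eightfold while inexplicably sparing tiamulin resistance. The retapamulin dose would then exceed the reporter's MIC, and blocked translation would be mistaken for a lack of induction.

The student should compare parent, tagged and knockout MICs on both drugs. If the reporter retains strong protection relative to the knockout, it remains usable. Each drug should then be titrated well below the tagged strain's own MIC, with growth curves alongside the blots.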